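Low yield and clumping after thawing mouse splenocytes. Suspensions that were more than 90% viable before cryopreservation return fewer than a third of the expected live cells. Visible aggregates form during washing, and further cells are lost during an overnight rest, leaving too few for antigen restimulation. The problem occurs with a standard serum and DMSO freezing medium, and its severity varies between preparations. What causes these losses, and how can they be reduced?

The likeliest cause is DNA released by dying cells, which traps live cells in aggregates. Granulocytes and residual red cells survive freezing poorly, so differences in their numbers can explain some of the variation.

Thaw quickly at 37°C and dilute gradually into ten volumes of warm medium containing DNase I at 50 to 100 µg/mL. Avoid EDTA, which inhibits the enzyme. Spin at 300 g for 10 minutes, resuspend in DNase medium for 10 to 15 minutes, then wash and pass through a 70 µm strainer.

Next, consider damage before storage. Process spleens promptly and gently, then freeze 10 to 20 million cells/mL in cold 90% serum and 10% DMSO. Start cooling immediately at 1°C per minute and transfer to nitrogen the next day.

Mouse lymphocytes also die readily without stimulation. Shorten the rest to one or two hours, using RPMI with 10% serum and 50 µM 2-mercaptoethanol.

To separate these causes, split one vial with and without DNase, counting live cells after thawing, washing and resting. Immediate death implicates freezing or thawing, rescue by DNase implicates clumping, and later losses implicate the rest or delayed freezing injury. If losses persist, log the temperature in a dummy vial of freezing medium, since passive containers can miss their stated cooling rate. Freeze twice the number needed, and use fresh splenocytes if antigen responses remain weak.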